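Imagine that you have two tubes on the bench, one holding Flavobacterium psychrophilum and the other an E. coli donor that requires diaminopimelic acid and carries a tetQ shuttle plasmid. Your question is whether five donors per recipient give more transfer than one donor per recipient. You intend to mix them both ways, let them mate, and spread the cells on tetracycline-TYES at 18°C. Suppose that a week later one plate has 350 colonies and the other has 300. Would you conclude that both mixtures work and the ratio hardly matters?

A colony appears on that plate whenever a recipient manages to grow there, and it has two routes. It can receive the plasmid, or it can come up without one. In F. psychrophilum, the second route can supply hundreds of colonies on tetracycline by the sixth or seventh day, even when the donor had nothing to give. We know this for one recipient and donor pairing on this medium, and you should regard counts from yours as unverified without a blank control.

So look again at 350 and 300. They might conceal a large difference in transfer, or no transfer whatsoever. Repeating the plates will not separate those possibilities, because each repeat counts both kinds of colony.

What changes the result most is the antibiotic. Gentamicin largely suppresses the background, and true transconjugants show up in roughly three or four days. The price is one cloning step.

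Here is how you do it. Take the shuttle plasmid pCP23 and, by Gibson assembly, exchange its tetQ coding sequence for the gentamicin marker from pZXL5. Leave the expression signals where they are, and check the product by sequencing. Put it into your donor, using 100 µg/mL ampicillin for selection and 0.3 mM diaminopimelic acid for growth.

Now make your two mixtures, and give each a twin in which the same donor has no plasmid. Forty-eight hours on TYES agar at 20°C is a reasonable mating to start with. Scrape each one into 1 mL of TYES and plate at matched density on TYES with 10 µg/mL gentamicin. Withhold diaminopimelic acid, which gets rid of the donor. Then allow three to five days at 18°C.

You should find the twins blank. Extract plasmid from clones on the other plates to confirm them, and choose your ratio by comparing gentamicin-resistant transconjugants per recipient.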